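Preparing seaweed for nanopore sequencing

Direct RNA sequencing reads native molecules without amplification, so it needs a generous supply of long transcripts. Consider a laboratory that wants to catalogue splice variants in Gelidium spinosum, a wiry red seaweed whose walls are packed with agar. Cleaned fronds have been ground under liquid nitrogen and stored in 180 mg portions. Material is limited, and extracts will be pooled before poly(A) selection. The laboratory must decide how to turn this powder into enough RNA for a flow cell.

Use guanidine lysis and a silica column. The agar may suggest CTAB with lithium chloride, or a specialist kit for polysaccharide-rich plants, but expect CTAB to recover a quarter as much RNA or less, usually more degraded. The kit is no remedy either. CTAB's advantage lies mainly in brown seaweeds, probably because their phenolics and alginate defeat columns. Agar producers carry fewer interfering compounds, so stopping RNases quickly matters more.

Vortex each frozen portion for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Centrifuge for five minutes at 15,000 g at room temperature. Combine the supernatant with one volume of absolute ethanol and load the column. Spin for one minute at 8,000 g, repeating that spin for one 400 µL wash of 3 M sodium acetate and two 500 µL washes of 70% ethanol. Dry for five minutes at 13,000 g and elute in 20 µL of water.

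Few species have been examined, so first test three portions, requiring a 28S/18S ratio of at least 1.0.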